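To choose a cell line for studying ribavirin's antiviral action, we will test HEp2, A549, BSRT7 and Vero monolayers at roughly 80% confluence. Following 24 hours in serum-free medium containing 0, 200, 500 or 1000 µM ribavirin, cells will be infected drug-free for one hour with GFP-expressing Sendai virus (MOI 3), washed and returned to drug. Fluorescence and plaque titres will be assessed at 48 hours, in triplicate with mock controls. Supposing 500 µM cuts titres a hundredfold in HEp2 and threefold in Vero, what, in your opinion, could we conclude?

I picture each cell spending a day importing ribavirin, phosphorylating it and losing GTP as IMP dehydrogenase is inhibited. Then comes an hour without drug. Could Vero recover in that gap? Free ribavirin leaves quickly, but its phosphates and the GTP deficit decay more slowly, and drug returns for the next two days. I can't see that hour producing a thirtyfold difference.

Next I wonder whether the HEp2 cells are simply too sick to make virus, after up to three days with drug and at least one without serum. Each line's untreated wells share the starvation, though not any drug toxicity. Ribavirin is mainly cytostatic, and cells starting at 80% confluence have little growth left to lose. A twofold deficit in cell number is plausible, but explaining the gap would take widespread damage, which I would expect to see in the drug-treated, mock-infected wells.

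Finally, Sendai virus needs protease activation to spread, which might vary between cultures. At a true MOI of 3, however, about 95% of cells are infected at the outset, so spread contributes little, and the usual trypsin in the plaque assay activates progeny from every line.

I would conclude that ribavirin inhibits Sendai production much more strongly in HEp2 than in Vero under these conditions, by about thirtyfold at 500 µM. With intact mock monolayers and agreement from GFP and the other doses, I would choose HEp2 and keep Vero as the poorly responsive comparator. The result would not tell me whether uptake, phosphorylation, nucleotide pools or interferon competence explains the difference.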